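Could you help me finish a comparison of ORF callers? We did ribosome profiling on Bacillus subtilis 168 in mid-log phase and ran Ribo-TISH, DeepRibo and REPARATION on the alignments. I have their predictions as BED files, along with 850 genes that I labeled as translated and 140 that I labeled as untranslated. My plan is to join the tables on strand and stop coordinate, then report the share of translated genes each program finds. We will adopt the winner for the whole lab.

That join could give a high score to a program that recovers few whole genes. On bacterial data, Ribo-TISH often reports short fragments nested inside genes. Even a tiny in-frame fragment ends at its gene's stop, so your table would give it full credit.

Count a gene only when a single prediction on the same strand covers at least 70% of it, and the gene covers at least 70% of that prediction. With coding-region coordinates, run this for each program:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

Divide by 850 for your main sensitivity. Because 70% is a convention, also report the results with `-f 0.01` and `-f 0.9`. Similar values suggest that the lengths are about right. If they fall sharply, open the genes that pass only at 1% in a genome browser and look for nested fragments or overlapping neighbors.

Keep the shared stop as an extra condition if frame matters. Before choosing, apply the same rule to your 140 untranslated genes. The fraction left unmatched is the specificity.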